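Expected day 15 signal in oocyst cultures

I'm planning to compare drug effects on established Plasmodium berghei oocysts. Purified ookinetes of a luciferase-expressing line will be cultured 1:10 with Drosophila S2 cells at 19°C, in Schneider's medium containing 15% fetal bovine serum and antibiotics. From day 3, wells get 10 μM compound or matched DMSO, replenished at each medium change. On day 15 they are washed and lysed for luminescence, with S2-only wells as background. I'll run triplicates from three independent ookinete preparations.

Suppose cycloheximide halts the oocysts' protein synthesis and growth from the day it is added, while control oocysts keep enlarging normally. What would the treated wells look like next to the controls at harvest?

Luminescence reflects how much active luciferase the parasites contain at lysis. Control oocysts will enlarge and keep making the enzyme for another twelve days. Treated oocysts will stop at their small day 3 size, and the luciferase they already hold will decay without being replaced. The S2 cells will probably suffer from cycloheximide too, but they make no luciferase, and losing their support would only lower the signal further.

Could the culture system or reporter make the drug look active when it is not? That would require the light to fall while the parasites grew normally, whereas here synthesis and growth really have stopped. Washing also removes most free compound before the assay. Whether the drug would reach oocysts inside a mosquito is a separate question that does not affect this comparison.

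At harvest, the treated wells will contain tiny, arrested or degenerating oocysts and give only a small fraction of the DMSO signal, probably close to the S2-only background, in all three preparations.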